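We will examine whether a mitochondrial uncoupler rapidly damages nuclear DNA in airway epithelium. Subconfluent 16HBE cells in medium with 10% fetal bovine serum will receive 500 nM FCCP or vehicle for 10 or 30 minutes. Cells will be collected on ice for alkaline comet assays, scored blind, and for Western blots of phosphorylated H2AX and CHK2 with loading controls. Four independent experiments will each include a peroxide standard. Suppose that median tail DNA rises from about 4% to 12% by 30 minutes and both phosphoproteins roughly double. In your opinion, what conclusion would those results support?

The obvious reading is that FCCP rapidly damages nuclear DNA. Tail DNA triples, indicating strand breaks or alkali-labile sites, and the rise in phosphorylated H2AX and CHK2 independently indicates a damage response.

Dying cells could produce both signals, but only if an appreciable fraction were already fragmenting their DNA within 30 minutes. That is implausible here. A 500 nM dose is modest, serum binding lowers the free concentration, and glycolysis can support ATP over this interval, so rupture is unlikely. Apoptotic fragmentation generally takes hours. A dying minority would also give a few comets with very large tails while barely moving the median, whereas a shift from 4% to 12% points to modest damage across much of the population.

With vehicle controls, blind scoring and four independent experiments, the straightforward conclusion holds. The results would leave the mechanism and exact lesion open, but would support modest nuclear DNA damage, with activation of damage signalling, in 16HBE cells within 30 minutes of FCCP exposure.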